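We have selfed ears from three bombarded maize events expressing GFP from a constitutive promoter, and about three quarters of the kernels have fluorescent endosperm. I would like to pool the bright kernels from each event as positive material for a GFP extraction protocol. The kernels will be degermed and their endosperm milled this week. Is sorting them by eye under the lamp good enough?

Yes, sort them as you propose. Endosperm scores can mislead when they are used to predict expression in seedlings, because a bombarded insert may be active in the endosperm and silent in the embryo. You are milling the very tissue you scored, so no such prediction is involved and a germination test would add nothing.

Set the background with nontransgenic kernels of similar colour, pick those with clearly brighter endosperm, and keep the three events separate. Then degerm and mill them, processing the nontransgenic kernels alongside as your negative control.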